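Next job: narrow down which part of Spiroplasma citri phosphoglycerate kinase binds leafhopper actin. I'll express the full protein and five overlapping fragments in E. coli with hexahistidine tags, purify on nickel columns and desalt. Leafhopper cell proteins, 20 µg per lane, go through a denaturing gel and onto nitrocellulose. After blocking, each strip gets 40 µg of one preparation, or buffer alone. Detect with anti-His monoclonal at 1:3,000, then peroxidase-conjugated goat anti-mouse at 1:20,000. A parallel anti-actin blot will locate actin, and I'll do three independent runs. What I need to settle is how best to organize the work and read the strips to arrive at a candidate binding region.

I'll start with the amounts. PGK is roughly 45 kDa, so 40 µg is about 0.9 nmol, or 0.2 µM in 5 ml. If actin makes up a few percent of the lane, each strip holds roughly 10 to 25 pmol. The probe is therefore in large excess and won't run out. A 15 kDa fragment supplies three times as many molecules at the same mass, and weak binders may wash off, so I wouldn't rank affinities by band darkness.

Could E. coli contaminants give a false band? At roughly 5%, they would total 2 µg, but one would have to both stick at the actin position and be recognized by the anti-His monoclonal. Binding nickel does not usually imply carrying that epitope, and the preparations are applied as probes, so contaminants cannot form their own bands by migration. That makes this unlikely, particularly if some similarly purified fragments are negative. The buffer strip covers antibody binding to leafhopper proteins.

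I also consider that blotted actin is denatured, so some interactions could be lost. Full-length PGK tests this directly, although an individual negative fragment could still be misfolded.

I'd go ahead as planned, first checking each preparation for integrity and tag detection. In each run, I'd cut all seven overlay strips and the anti-actin strip from one membrane, confirm even transfer with Ponceau, and use separate trays with identical volumes, washes and unsaturated exposures. I'd require a full-length PGK band aligned with actin near 42 kDa and absent with buffer, then count fragments as positive if they reproduce it across the three runs. The candidate region is the sequence shared by the positive fragments, with negative neighbors narrowing it only provisionally. Non-overlapping positives would suggest more than one site. Finally, I'd confirm the candidate against purified actin, since other proteins migrate at that position.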